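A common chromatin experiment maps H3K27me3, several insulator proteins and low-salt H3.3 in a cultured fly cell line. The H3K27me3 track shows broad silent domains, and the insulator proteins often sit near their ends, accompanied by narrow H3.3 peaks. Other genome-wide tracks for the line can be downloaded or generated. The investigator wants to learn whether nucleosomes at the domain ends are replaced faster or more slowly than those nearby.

Consider a position with occupancy N, replacement rate k and a fraction f of nucleosomes carrying H3.3. Ignoring extraction differences, its H3.3 signal is proportional to Nf. A short metabolic pulse of length t, as in CATCH-IT, gives a new-histone signal roughly proportional to Nkt.

Replacement often deposits H3.3, so f and k usually rise together. Nothing forces this, because slowly replaced nucleosomes could favor H3.3. That mechanism is untested, but the signals do diverge. At dCTCF-bound boundaries, H3.3 peaks while labeling falls below its surroundings. The direction must therefore come from labeling, and the procedure follows.

1. Narrow features vanish when misaligned, so locate the transitions precisely. Bin input-normalized H3K27me3 at 200 bp and calculate T = (L − R)/√min(L, R), where L and R are the flanking means, floored above zero. Find candidates with 4 kb flanks and a threshold from randomly resampled bins. In each, select the bin maximizing |T(4 kb) × T(600 bp)|. This requires sharp transitions, making whole embryos unsuitable.

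2. The H3.3 peak lies about 200–600 bp into euchromatin, so orient all boundaries alike, verifying that side by active marks and expression.

3. Opposite behaviors cancel in averages, so group boundaries by proteins bound within 1 kb. Retain non-boundary sites for comparison, since dCTCF sites elsewhere lack the mismatch.

4. Plot H3.3, labeling and nucleosome density from the same cell type. Compare labeling at the H3.3 peak with its flanks. GAGA factor sites, where both signals rise, provide the positive control.

5. Because labeling also depends on N, and these positions are nucleosome-depleted, check that any dip survives accounting for occupancy.

Without labeling, report only enrichment, noting that existing data favor lower turnover at dCTCF boundaries. That evidence comprises averages from one fly line and establishes neither an effect size nor the behavior of single sites.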